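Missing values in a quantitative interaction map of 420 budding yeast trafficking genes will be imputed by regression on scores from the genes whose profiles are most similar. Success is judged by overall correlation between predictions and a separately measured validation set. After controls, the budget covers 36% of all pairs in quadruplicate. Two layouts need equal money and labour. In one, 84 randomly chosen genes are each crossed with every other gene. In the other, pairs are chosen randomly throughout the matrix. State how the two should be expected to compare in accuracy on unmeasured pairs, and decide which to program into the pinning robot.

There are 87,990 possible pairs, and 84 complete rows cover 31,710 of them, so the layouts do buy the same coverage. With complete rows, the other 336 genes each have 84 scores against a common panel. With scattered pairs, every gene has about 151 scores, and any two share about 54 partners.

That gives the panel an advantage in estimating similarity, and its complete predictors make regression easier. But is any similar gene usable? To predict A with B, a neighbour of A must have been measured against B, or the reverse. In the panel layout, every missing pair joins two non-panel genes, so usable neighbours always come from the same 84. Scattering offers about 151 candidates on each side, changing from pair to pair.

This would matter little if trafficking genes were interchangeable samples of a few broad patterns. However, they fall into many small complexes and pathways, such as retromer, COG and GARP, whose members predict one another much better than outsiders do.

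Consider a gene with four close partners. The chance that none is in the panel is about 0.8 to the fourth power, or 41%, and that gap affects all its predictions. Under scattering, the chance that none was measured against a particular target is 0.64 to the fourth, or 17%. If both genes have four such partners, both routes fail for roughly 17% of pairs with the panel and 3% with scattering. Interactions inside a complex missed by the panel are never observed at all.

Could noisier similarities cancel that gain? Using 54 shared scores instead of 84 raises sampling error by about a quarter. That sounds modest, but neighbours are picked from the top of a long ranking, where chance resemblances can displace real ones. The failure rates above assume that close partners are recognised whenever they are available. How often that fails depends on the noise and structure of the map, so these sums cannot decide between the layouts.

Experimental results suggest that the order can reverse with coverage. Scattering can do better on a mostly measured map, while a random panel with complete profiles can do better when roughly half or more is unmeasured. Poorer choice of neighbours may explain this, but that is unproven. Support is limited and other laboratories' results are mixed, so it needs checking with this regression.

Here 64% is unmeasured, and I expect the panel may well be more accurate, though I cannot say by how much. Program the 84-gene panel, subject to one computational check. Take a comparable dense map, hide 64% under each layout over repeated draws, and correlate the predictions with the hidden values. Keep the panel unless scattering is reliably ahead.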